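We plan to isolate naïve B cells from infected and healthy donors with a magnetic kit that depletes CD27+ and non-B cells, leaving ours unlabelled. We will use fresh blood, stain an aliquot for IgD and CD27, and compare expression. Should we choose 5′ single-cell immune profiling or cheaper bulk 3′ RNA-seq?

**Best answer:** People often fear activation by beads, but yours won't bind the cells you keep.

The catch is defining a population by a missing marker. Everything else lacking it comes along, and unequal carryover between groups imitates a change within cells. Extra CD27− memory cells in patients could thus become a false "naïve infection signature".

With beads that is a suspicion to test, and labs report mixed results with other methods. Computational IgD+ CD27− gates on CITE-seq protein counts can include about 30% non-naïve cells (memory cells among them), depending on disease. Healthy fluorescence-sorted fractions appear about 95% unmutated, though data are few and the disagreement is unexplained.

Choose 5′ profiling and include the B cell receptor library. Your stain cannot expose memory cells sharing the naïve markers, whereas mutation counts can. Compare those counts between groups, then ask whether your signature persists in unmutated IgM/IgD cells. Move to sorting with added CD20, CD21 and CD24 gates only if contamination shows up. They reduce yield, are supported only computationally, and don't eliminate the disease association.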